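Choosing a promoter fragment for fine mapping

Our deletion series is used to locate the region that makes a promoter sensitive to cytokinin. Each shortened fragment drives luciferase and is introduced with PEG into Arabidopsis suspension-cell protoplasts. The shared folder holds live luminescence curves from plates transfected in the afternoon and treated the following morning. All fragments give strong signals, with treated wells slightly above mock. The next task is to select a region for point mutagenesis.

Repeat the series within one day before selecting anything. Overnight, hormone-independent luciferase builds up and probably hides most induction, so responsive and unresponsive fragments look alike. Baseline normalization will not separate them.

1. Pilot the full promoter after 4, 6 and 8 hours and overnight, judging the treated-mock gap against replicate scatter. Our 6-hour default derives from a single culture, and weak promoters may need 8.
2. Transfect early with equal total DNA, since extra plasmid lowers output. Rest the cells at about 25°C.
3. At 6 hours, or your piloted time, dispense at least four wells per condition and add 200 µM D-luciferin. Read every 5 minutes to verify matching baselines.
4. An hour later, add 1 µM trans-zeatin or mock. Resume immediately to catch early peaks, recording for up to 10 hours.
5. Calculate both treated/mock and treated minus mock from the post-treatment curve areas, because deletions can also alter basal activity. Mutagenize the region whose removal abolishes induction.
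6. If even the full promoter stays flat, test a native target by qPCR. Its induction shows that the cells still respond.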